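Can two different settings give the same answer even though the setting matters? When blood is spun, a plasma lipid reading first falls as platelets are removed, then climbs slightly under long, hard spins, possibly because squeezed red cells leak. Any response that doubles back can pass through one value twice.

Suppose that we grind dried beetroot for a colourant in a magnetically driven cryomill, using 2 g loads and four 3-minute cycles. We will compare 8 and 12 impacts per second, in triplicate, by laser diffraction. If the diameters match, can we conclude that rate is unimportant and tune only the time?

Two points are being asked to describe a curve. Where moderate drive works best, they can straddle the optimum and conceal it.

| Blood | Root |
|---|---|
| Spin intensity | Impactor rate |
| Lipid reading | Particle diameter |
| Moderate spin | Untested middle rate |

Calling the response flat could therefore cost us the finest powder.

Dried root can be finest near 10 per second, roughly half again as coarse at both 8 and 12, and twice as coarse at 15. The cause is unproven, and extra grinding does not undo the high-rate loss. Add 10 and 15 to the comparison, confirm the best rate and its neighbours with fresh loads, and tune the time afterwards.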